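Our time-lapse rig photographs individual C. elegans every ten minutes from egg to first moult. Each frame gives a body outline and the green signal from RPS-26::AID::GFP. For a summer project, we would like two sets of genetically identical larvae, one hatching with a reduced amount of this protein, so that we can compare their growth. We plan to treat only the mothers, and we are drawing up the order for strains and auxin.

Write the fractional deficit at hatching as D = e(dose) × s, where e is the fraction removed and s is how much of that loss persists. Both depend on the TIR1 driver, and more auxin cannot rescue a factor the driver holds near zero. For *gld-1p*, D is negligible even at 1 mM, though which factor fails is unknown. Order *sun-1p*, expressed in germline and early embryos, and dose L4s at 250 µM for 24 hours. Check that fluorescence per area falls by roughly 10-15%. Compare growth early, since D decays during L1.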